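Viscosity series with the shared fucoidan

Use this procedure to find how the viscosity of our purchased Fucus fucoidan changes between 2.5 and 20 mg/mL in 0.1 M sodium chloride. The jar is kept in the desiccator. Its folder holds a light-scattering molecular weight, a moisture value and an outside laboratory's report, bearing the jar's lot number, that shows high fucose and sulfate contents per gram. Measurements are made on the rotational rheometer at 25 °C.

Purchased fucoidan needs identity testing when only its label, size or carbohydrate infrared bands support the name, since a powder with no detectable fucoidan can offer all three. This lot already has independent measurements of fucose and sulfate. Use it as fucoidan and proceed without repeating them.

1. Copy the lot number and report reference into your notebook. The composition data apply to this lot, and readers should be able to trace them.

2. Weigh enough powder to provide 1.00 g of dry material, dividing that mass by one minus the moisture fraction. Absorbed water would otherwise make every concentration too low.

3. Dissolve it in about 40 mL of 0.1 M sodium chloride with gentle stirring, then bring it to 50 mL with the same solvent. This gives 20 mg/mL. Wait until no swollen particles remain, because they cause erratic readings.

4. Make serial twofold dilutions to 10, 5 and 2.5 mg/mL in the same salt solution. Charged chains expand when ionic strength falls, so diluting with water would change their shape as well as their concentration.

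5. Let bubbles escape, load the sample and allow it to reach 25 °C under a solvent trap. Both temperature drift and evaporation alter viscosity.

6. Measure the solvent first, followed by the solutions from lowest to highest concentration, to limit carryover. Use the same shear rates throughout, and discard points below the instrument's torque limit, where readings are unreliable.

7. Repeat with separately prepared solutions so that your error estimate includes weighing and dilution. Divide each viscosity by that of the solvent and plot the ratio against concentration.

8. Report the material as fucoidan, with its supplier, lot, composition and molecular weight. Because its identity is established, you can use the measured size in discussing the curve.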